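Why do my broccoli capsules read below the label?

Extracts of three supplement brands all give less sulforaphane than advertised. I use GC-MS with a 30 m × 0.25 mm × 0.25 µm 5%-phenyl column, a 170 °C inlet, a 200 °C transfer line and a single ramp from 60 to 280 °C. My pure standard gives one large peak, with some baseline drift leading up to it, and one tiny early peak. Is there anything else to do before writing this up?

Best answer: Look at the spectrum of that drift. It may be 3-butenyl isothiocyanate (3-BITC), which forms when sulforaphane gets hot. Molecules formed in the inlet travel together and give a sharp early peak. Those formed along the column arrive at different times and smear out ahead of sulforaphane. A tiny early peak therefore does not show that your analyte survived.

The essential fix is to elute it at 150 °C. Set helium to 1.5 mL/min and program 1 minute at 60 °C, 10 °C/min to 150 °C, a 14-minute hold, 20 °C/min to 280 °C and a final 10 minutes. Lengthen the middle hold if the whole peak does not fall within it.

You can warm the other zones back up. Expect less than 1% breakdown from a 225 °C inlet at 20:1 split, although splitless injection would lose about a fifth. A much colder inlet may just collect deposits. The transfer line can sit at 250–290 °C.

Now reinject the standard in full scan and examine m/z 113 from beginning to end. If the smear persists, reduce the elution temperature. If the early peak is prominent, raise the split or ease the inlet temperature down. Only after the smear has gone should you estimate degradation as 100 × 3-BITC area / (3-BITC area + sulforaphane area). You want under 1%.

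Then build a calibration spanning your samples, with 2,6-dimethylphenyl isothiocyanate as internal standard. Extracts below about 25 µg/mL need LC-MS/MS.

How much a given column destroys is not well established, and short or fast runs may lose less. Test your old ramp against the hold, comparing the smear and the sulforaphane-to-internal-standard ratio.

Even if the capsules still read low, that alone does not disprove the labels, because this assay misses protein-bound sulforaphane and unhydrolyzed glucoraphanin.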